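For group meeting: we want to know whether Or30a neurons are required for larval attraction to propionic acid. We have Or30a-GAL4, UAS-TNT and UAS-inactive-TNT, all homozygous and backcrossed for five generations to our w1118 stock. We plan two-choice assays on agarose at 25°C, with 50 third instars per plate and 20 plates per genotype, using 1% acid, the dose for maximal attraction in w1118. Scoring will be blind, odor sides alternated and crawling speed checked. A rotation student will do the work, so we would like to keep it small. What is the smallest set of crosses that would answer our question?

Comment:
The tempting minimum is two crosses, Or30a-GAL4 to UAS-TNT and Or30a-GAL4 to UAS-inactive-TNT. Since the stocks are homozygous, every larva has the intended genotype, provided we take the usual account of any X-linked insertion. Both sets carry the driver and express a foreign protein, so effects of GAL4 or its insertion are shared. They also have similar backgrounds and the same number of mini-white markers. We would gain little from a separate driver-only cross.

We should consider the acid too, because it can dissolve into agarose and be tasted, and at 1% it may recruit receptors besides Or30a. That could preserve attraction after silencing. It limits a negative result to this dose, but extra genotypes wouldn't fix it, and strong baseline attraction gives us the most room to see a loss. Blind scoring and alternating sides already deal with observer and arena bias.

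What the pair leaves open is the active toxin's behavior without the driver. UAS insertions can be expressed weakly on their own, and because the light chain is an enzyme, a little may impair synapses elsewhere. The inactive line cannot reproduce that, however much it leaks, and it may sit at a different genomic site. Backcrossing removes neither problem. Our speed check would catch sluggish larvae, but they can crawl normally while sensing or steering badly. We don't know that our line does this, but it would produce exactly the result we would credit to Or30a neurons, so it is worth twenty more plates.

We'll give the student three crosses: UAS-TNT to Or30a-GAL4, UAS-inactive-TNT to Or30a-GAL4, and UAS-TNT to w1118, making sixty plates in all. We will call the neurons required for full attraction at 1% only if the first group falls below both controls while crawling normally. If the undriven toxin lowers attraction just as far, we cannot assign the defect to these neurons. We are reasonably sure this is the smallest set that makes a loss of attraction interpretable.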